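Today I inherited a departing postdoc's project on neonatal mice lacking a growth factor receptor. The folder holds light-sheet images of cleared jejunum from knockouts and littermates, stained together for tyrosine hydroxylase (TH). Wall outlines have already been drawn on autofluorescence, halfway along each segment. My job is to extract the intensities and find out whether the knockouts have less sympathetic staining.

I cannot trust those outlines yet. Gut that has lost its outer muscle and myenteric plexus can pass for intact, so a damaged knockout could give me exactly the result I expect. Outlines made without viewing TH may also enclose brilliant incoming nerve bundles.

With genotypes hidden, I will reconstruct whole segments as 3D surfaces from both channels and rotate them to find muscle edges and exposed submucosa, consulting slices for ambiguous spots. Only wall with complete myenteric and submucosal plexuses qualifies, even if that costs me a specimen. Weak TH in structurally sound wall still counts.

Next I will cut away bundles according to their route in from the mesentery, and exclude mucosa and lumen. My readout is the original TH signal summed within that mask, divided by its volume.

The size of these biases is unknown, so I will compare against the old outlines, vary my trimming, and tally exclusions by genotype. Dimmer staining could just mean less enzyme, so a claim of sparser axons must wait for fiber lengths.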